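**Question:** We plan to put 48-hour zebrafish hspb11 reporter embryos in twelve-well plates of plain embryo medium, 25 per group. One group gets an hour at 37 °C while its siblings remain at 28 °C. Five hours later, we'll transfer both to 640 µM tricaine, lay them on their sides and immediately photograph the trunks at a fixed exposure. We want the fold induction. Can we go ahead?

**Best answer:** I always pause when every animal receives a drug for the camera's benefit, because it can shift the biology being recorded in all groups at once. To block a response, though, it has to be present while that response is being produced.

With this reporter, mild heat seems to work by increasing muscle activity, and tricaine during the warm hour leaves heated embryos no brighter than controls. Yours spend that hour, and the next five, moving in plain medium. By the time they meet the anaesthetic, the fluorescent protein has already accumulated.

Unanaesthetised induction followed by immobilisation for readout is the right order, so go ahead. Divide the heated group's mean trunk fluorescence by that of its siblings, and expect a value above one.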